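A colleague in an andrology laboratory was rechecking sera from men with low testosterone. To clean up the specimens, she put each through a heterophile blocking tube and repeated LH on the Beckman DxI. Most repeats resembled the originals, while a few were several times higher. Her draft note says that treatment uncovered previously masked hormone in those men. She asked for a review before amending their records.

Data like these can arise when the blocker itself generates signal in the Beckman LH assay. The assay's particles carry goat anti-mouse antibody complexes, and the tubes contribute mouse antibodies. An interaction between them is the likely explanation, although it is unproven. Typically, most sera stay near baseline while a minority climb anywhere from twofold to fortyfold. A higher repeat therefore does not establish that hormone was masked.

She should hold the amendments and do the following.

1. Measure each man's serum, with and without treatment, on both the DxI and a Roche Cobas, where treatment should make little difference.
2. Process several interference-free sera alongside them, since a single control could escape a sporadic effect.
3. Calculate treated/untreated ratios, and flag changes exceeding 2.8 times the replicate coefficient of variation.
4. Regard rises seen only on the DxI as probable artifacts, and keep them out of the records.

Any marked disagreement between untreated results still needs investigation. Evidence in adults is sparse, so her own controls must show how often this happens locally.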